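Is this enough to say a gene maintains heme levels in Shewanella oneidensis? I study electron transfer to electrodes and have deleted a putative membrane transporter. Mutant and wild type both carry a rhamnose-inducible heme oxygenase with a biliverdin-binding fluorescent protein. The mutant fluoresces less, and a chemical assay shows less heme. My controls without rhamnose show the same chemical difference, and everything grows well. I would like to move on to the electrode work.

So far you can say that the mutant has less heme when both strains carry the sensor. Cultures without rhamnose still contain the oxygenase gene, and slight expression may upset heme balance differently in a transporter mutant. Neither healthy growth nor chemistry on those same cells excludes this. Without the plasmid, your mutant might even have more heme than wild type.

Repeat the experiment with an empty-vector or plasmid-free pair beside the induced and uninduced pairs. Keep medium, heme supply, aeration and harvest time matched, and assay heme per biomass throughout. For each pair, R is mutant divided by wild type. The sensor-free R answers your question.

Use biological replicates to get a confidence interval for log(R with sensor) − log(R without sensor). A clearly nonzero value indicates a construct-dependent effect. Also look for oxygenase in uninduced cells by western blot.

Before trusting the sensor-free direction, require agreement between pyridine hemochrome and porphyrin fluorescence with its unheated blank subtracted. Mutants can keep their direction, and how often they flip is unknown, so Shewanella needs its own test.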